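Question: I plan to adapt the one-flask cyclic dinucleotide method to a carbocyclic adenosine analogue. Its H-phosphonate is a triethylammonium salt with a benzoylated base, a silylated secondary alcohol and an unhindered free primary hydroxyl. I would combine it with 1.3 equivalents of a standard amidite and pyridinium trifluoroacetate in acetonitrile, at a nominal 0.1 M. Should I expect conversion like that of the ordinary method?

Best answer: Most people would ask whether the altered ring crowds the reacting site, but an unhindered primary alcohol gives little reason to fear that. The less visible change is that you are joining an established sequence after its first stage. Even when that stage has nothing left to remove, it may be what makes the material fit for the next.

With a protected 7-iodo-7-deazaadenosine H-phosphonate, the isolated triethylammonium salt dissolves and couples poorly in acetonitrile, and extra pyridinium trifluoroacetate or ethylthiotetrazole doesn't help. The detritylation mixture, followed by pyridine, improves both. I suspect that your conversion could also be low, with the ring unfairly blamed, but your salt's solubility has to be checked.

Keep that treatment by default, provided your protecting groups tolerate it. Give the salt 10 minutes in dichloromethane with 10 equivalents of water and about 9 of dichloroacetic acid, then add 18 of pyridine. Evaporate, co-evaporate three times with dry acetonitrile, and couple the dissolved, unwashed residue without added activator. Success should show as a phosphite triester near 140 ppm by phosphorus NMR. Omit the treatment only if the original salt dissolves freely at 0.1 M and performs as well in a small side-by-side coupling.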